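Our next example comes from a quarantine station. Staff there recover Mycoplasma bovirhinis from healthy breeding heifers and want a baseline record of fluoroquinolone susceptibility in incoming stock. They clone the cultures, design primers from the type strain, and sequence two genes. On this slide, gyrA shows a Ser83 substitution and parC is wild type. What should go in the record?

Amplify and sequence gyrA, parC and parC′ separately before you record anything. That third gene is a divergent relative of parC, found in most Japanese isolates examined, and it often carries the only Ser80 substitution. Type-strain primers pass it by, so the slide looks convincing either way. With this GyrA change, altered Ser80 in either homolog predicts low susceptibility. You may predict higher susceptibility only if all ParC homologs present are unchanged. Remember that this is an association from one country, so test some of your own isolates against the drug.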